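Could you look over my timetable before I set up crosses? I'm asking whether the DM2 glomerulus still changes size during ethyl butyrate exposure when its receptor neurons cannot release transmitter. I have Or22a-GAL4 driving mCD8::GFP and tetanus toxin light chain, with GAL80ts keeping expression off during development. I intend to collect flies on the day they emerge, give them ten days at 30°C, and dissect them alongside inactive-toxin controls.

I would change the timetable, because you risk measuring injury. The toxin itself can damage axons, particularly when adults are young and expression is strong. Your inactive control cannot distinguish that from silencing.

Raise both genotypes at 17°C and leave them there until about eight days after emergence. Then give just four days at 27.5°C, with odor or air, and dissect around day 12.

These settings rest on limited experience. Before measuring DM2, inspect coded samples for beaded, broken or missing axons, and verify the block by imaging projection neurons. Keep the gentlest induction that stops transmission.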